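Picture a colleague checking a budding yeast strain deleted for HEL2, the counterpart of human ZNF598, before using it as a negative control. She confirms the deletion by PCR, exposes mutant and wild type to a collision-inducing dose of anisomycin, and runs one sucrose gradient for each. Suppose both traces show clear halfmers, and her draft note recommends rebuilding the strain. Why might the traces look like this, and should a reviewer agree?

A halfmer reveals an unpaired 40S on an mRNA, but in no organism does the trace show whether it came from initiation or ribosome splitting. Her shoulders therefore cannot prove that Hel2 is active.

Human cells treated with anisomycin can retain halfmers without ZNF598. Stalled initiation complexes are a possible explanation, though not an established one. Something similar is a risk in yeast, and two treated samples cannot test it.

She should pilot the exposure and then profile both strains in triplicate, with and without drug. For each strain, she should calculate the change from untreated in polysomes, 60S and 80S, describing halfmers separately. In human cells, ZNF598 loss can reduce the polysome fall and both accompanying rises. She should check for that pattern in yeast and retain only the changes that clearly separate her strains, omitting 80S if necessary. If none does, she should vary dose and timing or use a stalling reporter suited to yeast.

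The reviewer should advise keeping the strain and running this comparison before any rebuilding.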